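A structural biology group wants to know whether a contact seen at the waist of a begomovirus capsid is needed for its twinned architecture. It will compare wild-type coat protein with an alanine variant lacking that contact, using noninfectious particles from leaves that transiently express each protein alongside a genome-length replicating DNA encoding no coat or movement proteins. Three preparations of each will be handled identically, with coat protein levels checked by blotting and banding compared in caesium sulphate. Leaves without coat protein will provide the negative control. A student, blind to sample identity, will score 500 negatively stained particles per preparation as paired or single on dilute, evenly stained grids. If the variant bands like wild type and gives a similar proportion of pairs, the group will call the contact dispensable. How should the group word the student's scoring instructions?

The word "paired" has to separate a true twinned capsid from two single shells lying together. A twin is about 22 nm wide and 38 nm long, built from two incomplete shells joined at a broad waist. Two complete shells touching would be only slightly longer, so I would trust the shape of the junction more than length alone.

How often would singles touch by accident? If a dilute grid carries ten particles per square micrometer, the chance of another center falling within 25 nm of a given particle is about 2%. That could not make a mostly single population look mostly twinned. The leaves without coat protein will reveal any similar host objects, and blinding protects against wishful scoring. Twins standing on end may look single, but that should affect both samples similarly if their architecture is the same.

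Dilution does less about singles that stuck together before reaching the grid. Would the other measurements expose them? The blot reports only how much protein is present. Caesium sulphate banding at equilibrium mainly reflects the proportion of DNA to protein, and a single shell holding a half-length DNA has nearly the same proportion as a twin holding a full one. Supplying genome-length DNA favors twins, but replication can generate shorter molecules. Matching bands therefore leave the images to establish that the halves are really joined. Could anything hold exactly two shells together once the waist had failed? A genome-length circle normally occupies both halves, so two shells could each close around part of one molecule and remain tethered. Dilution would not separate them, and their proportion of DNA to protein would be nearly normal. The variant could then band like wild type and give plenty of pairs without making a true twin. Such doubles have been observed in a limited set of experiments with these expression systems and can be abundant, although the tether is only inferred and this variant may behave differently. They need a category of their own.

I would fix the criteria on wild-type images and write: "Score a particle as geminate only if its two halves meet along a straight dividing line across their full width. Score two adjacent rounded shells lacking that line as a double. Score an isolated shell as single, and record unreadable junctions as ambiguous."

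The group should compare geminates as a fraction of all classified particles and of all pairs. It can call the contact dispensable only if true geminates occur at about the wild-type frequency.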